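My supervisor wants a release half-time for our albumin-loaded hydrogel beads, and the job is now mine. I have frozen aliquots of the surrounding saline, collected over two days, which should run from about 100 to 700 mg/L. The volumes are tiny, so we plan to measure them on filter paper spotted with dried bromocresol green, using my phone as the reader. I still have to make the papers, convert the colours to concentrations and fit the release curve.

I should start with 2.5 mM dye in 10 mM citrate at pH 5. The familiar recipe near pH 4 gives yellower blanks, but on paper it can cut the slope two- to threefold, blurring the early points that determine my half-time. Adding more citrate could flatten or bend the calibration. Since this guidance is thinly tested, I'll run triplicate standards at pH 4, 5 and 6, reading the red channel at 15 minutes. I'll keep the steepest response that stays linear across my range, check buffer strength with spiked aliquots, and only then fit the release curve.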